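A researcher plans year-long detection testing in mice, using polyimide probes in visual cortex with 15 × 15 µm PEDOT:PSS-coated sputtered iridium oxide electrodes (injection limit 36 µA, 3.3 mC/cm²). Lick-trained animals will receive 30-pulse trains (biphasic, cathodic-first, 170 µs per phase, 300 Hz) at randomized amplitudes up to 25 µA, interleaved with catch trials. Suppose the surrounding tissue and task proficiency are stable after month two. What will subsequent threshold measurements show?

Following the charge from stimulator to lick, your largest pulse delivers 25 µA for 170 µs, or 4.25 nC. Over 225 µm², that is about 1.9 mC/cm², under 60% of the stated charge density limit. Some could leak through failed insulation, but polyimide is well suited to implantation on this timescale. The rest charges the coating reversibly, drives ionic current through the tissue, and is recovered in the second phase.

What gets left behind could, in principle, accumulate until it electrolyses water and damages the film. That would require a persistent imbalance pushing the electrode outside its safe potential window. Here the pulses are biphasic, about 3 ms separates them, and each train ends after 100 ms, leaving seconds for relaxation. Injection capacity is usually lower in tissue than in saline, but trials near threshold should use well below your maximum current. Progressive damage is therefore unlikely.

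Modest impedance drift would change the voltage required, but a current-controlled stimulator within compliance still delivers the same charge. With stable tissue, that recruits much the same neurons, and with stable proficiency, the same licking.

You should see thresholds plateau after month two and remain roughly steady through the year, with session scatter and perhaps an occasional failed contact, but no systematic rise.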